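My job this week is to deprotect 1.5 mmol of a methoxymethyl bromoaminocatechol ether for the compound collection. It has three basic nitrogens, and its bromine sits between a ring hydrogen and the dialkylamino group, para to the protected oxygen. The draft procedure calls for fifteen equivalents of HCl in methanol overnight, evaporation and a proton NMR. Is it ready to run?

The obvious fear is that the amines will soak up the acid, but fifteen equivalents leaves plenty over.

What holds my attention is the long exposure of a very reactive molecule before anyone identifies it. Conditions chosen for one change can move other pieces around, creating convincing relatives. I remember that one-sugar bacterial surfactants can give two-sugar signals in a mass spectrometer, probably because loose sugar reattaches in the source.

My movable piece is bromine, activated by the para oxygen and neighbouring nitrogen. On this ring HCl can remove it and can install chlorine, probably through reversible bromination. The chloride has the same aromatic splitting, so I could register a mixture as pure.

I will rewrite the procedure around HBr, so that any halogen returning to the ring is bromine. To the substrate in 15 mL of dry methanol at −60 °C, I will slowly add 0.45 mL of acetyl bromide. After 30 minutes cold and about 12 hours at room temperature, I will confirm conversion and evaporate directly to the hydrobromide. LC-MS for both side products and a halide analysis will precede registration.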